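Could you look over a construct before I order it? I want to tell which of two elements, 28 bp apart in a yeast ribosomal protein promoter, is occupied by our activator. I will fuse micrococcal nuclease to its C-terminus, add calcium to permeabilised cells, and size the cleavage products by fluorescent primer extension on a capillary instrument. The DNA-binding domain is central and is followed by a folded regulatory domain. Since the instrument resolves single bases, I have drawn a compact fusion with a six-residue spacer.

Each peak in your trace arises where the nuclease, swinging from the protein's terminus, meets accessible DNA. Capillary sizing does not change that geometry. If the regulatory domain holds the terminus away from DNA, six residues could give you a blank trace. If the end is flexible, shortening will probably change little.

Build the established linker of about 33 residues, with its triple FLAG and cloning residues, followed by MNase residues 83–231. For a different cutting pattern, try the N-terminus. Evidence on short linkers is limited and some work, so test yours beside the long one if you wish.

Check calcium-dependent cutting on a gel first. An abundant factor should smear genomic DNA by about 2.5 minutes, when free nuclear MNase barely does. For mapping, sample between 10 and 60 seconds and choose the best signal over the free enzyme at a known site.

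One bound protein can give several peaks. Record the pattern at strong, isolated sites, then mutate each of your elements separately to see which peaks depend on it.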